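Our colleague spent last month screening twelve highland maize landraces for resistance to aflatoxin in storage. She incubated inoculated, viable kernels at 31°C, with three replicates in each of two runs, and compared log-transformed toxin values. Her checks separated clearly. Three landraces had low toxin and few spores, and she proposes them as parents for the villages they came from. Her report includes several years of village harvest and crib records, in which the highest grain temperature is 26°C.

Review: Her choice is sound, and the crosses can go ahead.

The main question for a screen like this is whether the grain will face more heat than the assay applied. Resistance depends partly on the living kernel, and it can vanish at 35°C while Aspergillus flavus remains quite able to make aflatoxin. Parents intended for hot harvests or stores therefore need a second screen at an elevated temperature, however clean they look at 31°C.

Her records settle that question. Grain in these villages peaks at 26°C, so the heat that could undo the resistance is absent. A hot run would spend scarce seed on conditions this crop does not meet. Nor would I ask her to repeat the work at crib temperature, where toxin may be too low in all entries to tell them apart.

She should keep her ranking and advance the three landraces. Her conclusion applies to intact, mature grain. Claims about damaged kernels would need a wounding test, and claims about the standing crop would need field trials.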